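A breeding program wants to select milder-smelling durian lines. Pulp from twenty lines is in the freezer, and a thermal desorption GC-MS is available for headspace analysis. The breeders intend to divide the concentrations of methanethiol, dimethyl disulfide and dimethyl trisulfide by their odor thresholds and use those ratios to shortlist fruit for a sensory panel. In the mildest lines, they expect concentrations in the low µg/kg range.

Start with what makes a peak. For a thiol concentration C, the area is approximately A = kfC, where k is detector sensitivity and f is the fraction collected and delivered intact. A polysulfide's area reflects its original amount plus anything formed during sampling.

If f approaches zero, no calibration can recover C, and a pungent line may be scored as mild. If thiol is converted, the polysulfide ratios rise falsely too. Steel-cored probes can lose the thiol signal even with carbon coatings and may inflate polysulfides. Oxidation on steel would explain both, but remains a hypothesis.

We therefore need surface area and capacity without a steel probe. A thin-film SPME device provides the first, and a single glass-jacketed PDMS stir bar adds the second. This choice matters most.

Condition both in nitrogen at 230 °C for one hour, or three between uses. Fix them at a set depth in the headspace of a sealed 20 mL vial containing 3 g of pulp and internal standard. Extract for 150 minutes at 40 °C, omitting stirring as an untested safeguard against oxidation.

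To add their loads, desorb them in one tube, splitless at 50 mL/min. Hold 30 °C for 1.5 minutes, ramp at 100 °C/min, and hold 240 °C for five minutes. Focus on Tenax TA at −10 °C, then release at 240 °C for five minutes, splitless onto a 60 m wax column. These are serviceable, unoptimized settings.

Since f depends on matrix and film, and outcomes elsewhere are mixed, check it on your instrument. Compare 60 to 180 minutes, stopping once response flattens or scatter grows. Spike mild pulp with methanethiol alone near 10 µg/kg, so that any added polysulfide reveals conversion.

Matrix calibration then gives the slope S. With σ as the standard deviation of the lowest standard's response, detection and quantitation limits are 3σ/S and 10σ/S. Confirm levels below 5 µg/kg by spiking, and only then divide by odor thresholds.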